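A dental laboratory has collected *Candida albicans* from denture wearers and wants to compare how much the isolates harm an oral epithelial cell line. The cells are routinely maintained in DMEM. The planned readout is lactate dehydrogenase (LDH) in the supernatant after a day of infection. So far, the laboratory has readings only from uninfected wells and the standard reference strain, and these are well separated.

Pilot the infections in serum-free, phenol red-free RPMI-1640 alongside serum-free DMEM before committing the collection to either. The reason follows from how the signal forms.

Each reading is background plus LDH released by fungal injury. That injury requires hyphae and their candidalysin, and hyphal growth depends on both strain and medium. A low reading can therefore reflect either a mild isolate or a medium that prevents filamentation. Most vaginal isolates filament poorly in DMEM and better in RPMI, whereas the reference causes damage in both. Its success thus says little about the denture isolates. Serum cannot cleanly fix this, because it raises background and induces hyphal clumping.

Prepare serum-starved monolayers and yeast suspensions in each test medium. Add one yeast per 100 epithelial cells and incubate for 24 hours at 37°C in 5% CO₂. Subtracting background and scaling to controls in the same medium and plate gives relative damage = 100 × (isolate − uninfected)/(reference − uninfected).

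Support for RPMI comes from vaginal isolates on one cell line. Adopt it here if uninfected oral cells stay healthy and the isolates form hyphae and reproducibly exceed background.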